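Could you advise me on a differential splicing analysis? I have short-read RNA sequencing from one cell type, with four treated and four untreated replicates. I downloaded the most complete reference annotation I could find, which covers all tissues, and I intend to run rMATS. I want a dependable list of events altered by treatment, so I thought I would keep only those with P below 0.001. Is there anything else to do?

Yes, verify both paths of each event separately. Since rMATS builds events from the annotation, isoforms your cells lack can lengthen the list with real changes and with nonexistent structures, and some of the latter can pass your cutoff. Rerun the same alignments using isoforms supported in either group, and flag calls that appear only with the complete reference. Look for long reads covering each path, or pool the groups and require split reads across every defining junction individually. Keep the extra calls that pass. This screen is unvalidated, so confirm important ones by RT-PCR.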